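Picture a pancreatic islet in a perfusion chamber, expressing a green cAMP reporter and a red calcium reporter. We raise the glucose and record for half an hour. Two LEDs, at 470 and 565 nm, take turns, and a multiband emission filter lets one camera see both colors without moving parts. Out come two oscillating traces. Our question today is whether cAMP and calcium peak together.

Before comparing peaks, ask what makes a frame red. The camera accepts both colors, so everything depends on what the lamp excites. A phosphor-converted 565-nm LED also gives off violet, around 425 nm, and a narrow excitation filter may let it through. Now your cAMP reporter glows in the calcium frames, and the traces can look more synchronous than they are.

So check the lamp and filter curves in the violet, and put a 450-nm longpass in front of that LED. How much difference will it make? That isn't established, so try a green-only islet with and without it. If you lose more than ordinary filter transmission explains, record the experiment again.

Only then tackle the other direction, because blue light excites the red reporter regardless. Using purified red protein at your illumination settings, plot blank-subtracted F470 against F565 and call the slope C. Compute F470 − C × F565 before ΔF/F, unless the contamination is too slight to justify the added noise. Never adjust C until the correlation vanishes, since these messengers really interact.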